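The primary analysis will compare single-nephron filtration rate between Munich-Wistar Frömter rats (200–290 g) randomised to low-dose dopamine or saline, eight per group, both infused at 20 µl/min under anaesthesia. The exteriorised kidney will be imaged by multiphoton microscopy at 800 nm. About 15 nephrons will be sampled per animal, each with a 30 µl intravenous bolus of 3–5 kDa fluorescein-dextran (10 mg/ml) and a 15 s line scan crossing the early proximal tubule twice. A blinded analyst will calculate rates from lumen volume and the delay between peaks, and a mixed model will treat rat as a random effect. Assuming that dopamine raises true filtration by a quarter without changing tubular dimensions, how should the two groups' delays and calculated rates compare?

If this comparison failed despite randomisation and blinding, I would look for drift across successive boluses. Fifteen injections add 450 µl, roughly 3% of blood volume, spread over a session in which the infusion supplies 1.2 ml hourly. That is small and equal between groups. Leftover dextran could raise the background, but it is freely filtered and diluted through extracellular fluid, so each fresh bolus should still give a distinct peak. A steady background does not shift peak timing.

Could timing noise hide the effect? Taking rough values of 30 nl/min, a 20 µm lumen and 100 µm between crossings, I get a delay near 60 ms, which dopamine would shorten by about 12 ms. Line scans sample every millisecond or few, and although broad peaks add scatter, fitting the curves and averaging fifteen nephrons should reduce it well below that difference. Neither risk seems likely to change the answer.

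Because rate equals lumen volume divided by delay, I expect dopamine delays to be about 0.8 times those with saline for comparable segment lengths, or 20% shorter, and calculated rates to be about 25% higher.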